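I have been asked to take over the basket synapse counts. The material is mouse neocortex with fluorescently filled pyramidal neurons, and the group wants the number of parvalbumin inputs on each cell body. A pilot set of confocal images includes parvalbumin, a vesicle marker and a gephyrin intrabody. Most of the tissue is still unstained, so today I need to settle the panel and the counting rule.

Ordinarily I would count boutons paired with gephyrin, but that drops real synapses, especially small ones. Up to about a third of somatic inhibitory synapses lack detectable gephyrin. With an intrabody, around 60% of touching boutons might look negative, though some will be bystanders. I will add GABA-A receptor α1, select parvalbumin/VGAT boutons with gephyrin hidden, and accept those with receptor facing the filled soma. Gephyrin gets its own column afterwards. Since other groups' findings vary, I will test a few negative contacts by array tomography.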